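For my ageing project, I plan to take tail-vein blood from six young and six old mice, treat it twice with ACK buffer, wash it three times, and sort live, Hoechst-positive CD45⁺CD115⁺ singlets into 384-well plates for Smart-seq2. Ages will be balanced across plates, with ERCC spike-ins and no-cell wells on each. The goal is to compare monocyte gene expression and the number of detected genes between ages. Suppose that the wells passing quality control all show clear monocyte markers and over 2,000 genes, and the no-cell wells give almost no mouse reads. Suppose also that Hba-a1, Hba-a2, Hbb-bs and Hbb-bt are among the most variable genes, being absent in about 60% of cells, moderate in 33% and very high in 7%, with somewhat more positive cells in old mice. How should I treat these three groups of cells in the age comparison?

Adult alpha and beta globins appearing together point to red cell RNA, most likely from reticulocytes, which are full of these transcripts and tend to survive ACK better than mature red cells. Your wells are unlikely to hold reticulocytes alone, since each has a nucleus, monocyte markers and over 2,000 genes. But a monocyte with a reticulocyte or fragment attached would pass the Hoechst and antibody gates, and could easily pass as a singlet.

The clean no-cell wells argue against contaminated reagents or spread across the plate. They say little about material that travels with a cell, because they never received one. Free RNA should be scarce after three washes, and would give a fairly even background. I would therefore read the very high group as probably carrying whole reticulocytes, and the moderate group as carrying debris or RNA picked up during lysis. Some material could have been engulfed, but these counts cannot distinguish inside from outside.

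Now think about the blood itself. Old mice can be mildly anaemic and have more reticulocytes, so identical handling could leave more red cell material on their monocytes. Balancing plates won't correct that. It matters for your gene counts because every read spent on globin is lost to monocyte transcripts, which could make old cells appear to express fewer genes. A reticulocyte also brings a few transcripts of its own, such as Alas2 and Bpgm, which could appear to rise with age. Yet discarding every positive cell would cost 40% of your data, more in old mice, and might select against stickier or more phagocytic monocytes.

How, then, can you keep these wells without letting carryover stand in for age? Removing a list of erythroid genes would only partly help. Reticulocytes also carry transcripts that monocytes share, and no deletion restores molecules missed during library preparation. But the globin signal gives you a measure of the contamination in each well, and both ages include positive and negative cells. You can therefore estimate the age difference among cells carrying similar amounts.

Keep all three groups, and read them as monocytes with different loads of probable co-sorted red cell material. Average the log normalised expression of the four genes and assign tiers at the dips in its histogram. Then put tier alongside age and plate in the models for both gene expression and detected gene number, treating the mouse as the replicate. Repeat the comparison in globin-negative cells as a check. An age effect that appears only in positive wells is at real risk of coming from the red cells.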